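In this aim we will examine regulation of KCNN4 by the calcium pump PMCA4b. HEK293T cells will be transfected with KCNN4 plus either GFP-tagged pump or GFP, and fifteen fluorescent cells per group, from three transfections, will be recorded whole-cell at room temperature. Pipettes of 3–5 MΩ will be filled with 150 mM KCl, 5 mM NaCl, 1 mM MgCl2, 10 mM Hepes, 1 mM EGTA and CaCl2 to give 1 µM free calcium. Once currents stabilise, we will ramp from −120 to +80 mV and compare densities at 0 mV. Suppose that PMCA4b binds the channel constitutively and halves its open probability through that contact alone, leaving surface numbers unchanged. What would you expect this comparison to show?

Let's write the current as channel number times open probability times single-channel current. We have fixed the first and halved the second, so we need to ask whether anything else differs between the groups.

The pipette contains no ATP, so the pump will stall as the cell dialyses. That would matter if inhibition required pumping, but ours comes from constitutive contact. Stalling actually helps, because both groups then see the same 1 µM calcium. KCNN4 can also run down without ATP, but proportional rundown cancels in the ratio, and we have no particular reason to expect it to differ if we record at similar times after break-in.

Series resistance does not quite cancel, because the larger control current loses more voltage. Taking roughly 8 MΩ of access resistance and 85 mV of driving force, an uncompensated 2 nA control current turns a true ratio of 0.50 into about 0.55, and 5 nA turns it into about 0.65. Hiding the effect would require currents limited almost entirely by the pipette, and ordinary compensation removes most of the error.

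With a normal low-potassium bath, so that 0 mV is well away from reversal, we should see about half the control current density in the PMCA4b cells, or slightly more than half if the currents are large. The ramps should keep essentially the same shape and reversal potential, and the missing ATP should not mask the inhibition.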